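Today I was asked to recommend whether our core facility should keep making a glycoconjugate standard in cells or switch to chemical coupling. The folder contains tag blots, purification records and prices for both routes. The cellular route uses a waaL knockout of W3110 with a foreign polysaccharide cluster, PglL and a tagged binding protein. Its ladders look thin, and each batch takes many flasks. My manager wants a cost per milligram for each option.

Cost per milligram is batch cost divided by recovered conjugate, so my answer depends on whether this yield is a fair one. W3110 is a K-12 strain, and knocking out waaL leaves its broken O-antigen cluster behind. Those genes can cut output by around an order of magnitude in a susceptible system, enough to reverse my recommendation. They can also be compatible with good conversion, so I can't assume a gain.

I'll start with an unsaturated blot, subtract background, and calculate ladder/(ladder + unmodified band). I also want glycan serum staining and a no-PglL lane. If conversion proves high, I can cost the present process.

If it's low and the glycan is being made, I'll request time to delete wbbH through wbbL with Lambda Red, checking that our pathway needs none of them and leaving wecA alone. Both strains will get the same plasmids and induction. I'll base the price on purified conjugate sugar per litre from the better one, because a nicer ratio might only mean less carrier. Until then, my estimate is provisional.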